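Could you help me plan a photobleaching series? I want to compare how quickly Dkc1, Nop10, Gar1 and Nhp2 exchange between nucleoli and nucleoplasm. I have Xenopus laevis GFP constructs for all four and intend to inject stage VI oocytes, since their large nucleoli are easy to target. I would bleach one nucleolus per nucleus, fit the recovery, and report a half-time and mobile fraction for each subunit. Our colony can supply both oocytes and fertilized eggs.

Move the Dkc1 measurement to embryos before you book the microscope. Experience at the bench is that tagged Gar1 and Nhp2 collect in the nucleoli of full-grown oocytes, whereas tagged Dkc1 and Nop10 enter the nucleus without detectably doing so. Bleaching an unenriched nucleolus could give you a curve dominated by freely moving protein, which you might mistake for rapid exchange of a bound subunit. Dkc1 does accumulate in embryo nucleoli.

1. Make one mRNA batch per full-length fusion, and co-inject a red fibrillarin marker to locate nucleoli independently of GFP.
2. Inject all four constructs into separate groups of embryos at the one- or two-cell stage. Start with 100–500 pg and image after gastrulation. Nop10 accumulation in embryos has not been established, so inspect those images before committing to its bleaching series.
3. Inject the same batches into oocytes, using 10 nL at 100 ng/μL. After 24–72 hours, isolate nuclei in oocyte Ringer's solution (OR2) and image before and after a 20-minute soak in it. The soak clears soluble background, so use it only for scoring enrichment. Recovery measurements need the soluble pool left in place.
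4. Accept a system for a subunit only if its fusion is enriched in the marked nucleoli. If Nop10 fails in both, blot for intact protein, then try relocating the tag or making it smaller.
5. Bleach the accepted fusions, subtract background, correct for fading during imaging, and normalize to the prebleach signal before fitting.

Compare half-times within one system, because setting embryo Dkc1 against oocyte Gar1 would mix subunit differences with cell differences. Do not read an empty oocyte nucleolus as evidence of either slow exchange or residence elsewhere. Build the main comparison in embryos around Dkc1, adding each partner that shows enrichment there, and use oocytes for a separate comparison of Gar1 with Nhp2.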